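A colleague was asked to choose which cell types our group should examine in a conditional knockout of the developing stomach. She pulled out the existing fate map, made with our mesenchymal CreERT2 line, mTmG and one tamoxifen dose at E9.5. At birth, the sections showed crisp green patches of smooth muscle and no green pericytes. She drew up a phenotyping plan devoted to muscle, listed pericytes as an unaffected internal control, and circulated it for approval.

A green patch arises only when a progenitor expresses the driver and also recombines the reporter during the short time that tamoxifen is active. That second event depends on the allele. Even at Rosa26, reporters can differ more than tenfold, regardless of brightness. Pericytes could therefore belong to this lineage and have gone unmarked, in which case her control may contain mutant cells.

Before approving the plan, I would cross driver heterozygotes to R26R-EYFP/mTmG mice and repeat the dose. In each of several litters, she should measure recombined cells as a fraction of live stomach cells by flow cytometry, then divide the EYFP value by the mTmG GFP value. Which allele performs better has to be tested for our driver.

Using the more efficient one, she should search thick sections stained with anti-GFP and PDGFR-beta, confirm candidates by NG2 and their position on vessels, and check tamoxifen-free animals for leak. If pericytes are labeled, they join the phenotyping list. If they remain blank, she should still test deletion in sorted pericytes, since the floxed gene has its own recombination efficiency.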